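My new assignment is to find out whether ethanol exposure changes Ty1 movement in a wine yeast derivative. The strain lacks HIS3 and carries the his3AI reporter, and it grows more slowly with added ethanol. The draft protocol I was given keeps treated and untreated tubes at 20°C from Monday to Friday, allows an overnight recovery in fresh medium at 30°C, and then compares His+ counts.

I need to change the timing, because His+ frequency does not simply accumulate. Early stationary phase can lower apparent rates roughly sixfold, and recovery doublings erode the fraction too, perhaps unequally between treatments. I will start both groups at 5,000 cells/mL and harvest each in mid-exponential phase, near 10⁷ cells/mL if growth curves support that. This gives both about eleven doublings, whichever day they finish. I will plate immediately on histidine-free and rich media, skipping recovery. Wine yeast may behave differently, so I will check a second harvest density.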